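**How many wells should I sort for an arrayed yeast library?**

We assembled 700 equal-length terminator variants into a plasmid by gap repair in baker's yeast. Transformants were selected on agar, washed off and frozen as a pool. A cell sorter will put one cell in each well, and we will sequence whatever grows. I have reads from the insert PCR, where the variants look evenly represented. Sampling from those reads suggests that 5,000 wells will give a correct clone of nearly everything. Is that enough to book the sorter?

Sequence plasmids from an aliquot of the yeast you will actually sort before you book. Use far more cells than you plan to deposit, and amplify as little as possible.

Your sorter samples transformants just as a toothpick does. Assembly, uptake and growth all happened after your insert reads, and they can leave some variants abundant and others nearly absent, even at equal length. Your present answer is therefore a best case. Until you have the new counts, allow for getting only half the variants. That is a cautious placeholder from thin evidence, and your yeast may do much better.

Call each variant's frequency in the yeast p. Sort a pilot plate to estimate u, the share of wells yielding a pure, readable clone, and q, the share of those clones with perfect inserts. For N wells, calculate 1 − (1 − u·p·q)^N for each variant and average over all 700, keeping unseen variants as zeros.

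Book the N that meets your target. If the curve stalls below it, rebuild the scarce variants as a small separate pool, since additional wells will mainly repeat the common ones.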